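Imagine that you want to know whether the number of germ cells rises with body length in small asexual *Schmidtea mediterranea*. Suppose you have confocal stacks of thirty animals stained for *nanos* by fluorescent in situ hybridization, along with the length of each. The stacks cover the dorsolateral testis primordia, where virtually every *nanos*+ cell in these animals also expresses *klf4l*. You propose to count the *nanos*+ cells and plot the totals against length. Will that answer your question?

It will, and it is worth seeing why, because a very similar count needs more care. Take a one-day-old hatchling of the sexual strain and look anteroventrally, where the ovaries form. With tyramide staining, some three in five *nanos*+ cells there lack detectable *piwi-1*, a marker of germ cells and neoblasts. They lack *klf4l* as well, and chances are they are something other than germ cells. In that setting you would stain for *nanos* and *piwi-1* together and keep separate totals for cells with both and cells with *nanos* only.

Now come back to our thirty animals. We are looking at testis primordia, and practically all of the *nanos*+ cells carry *klf4l*, which is a germline marker. The troublesome cells in the hatchling don't carry it, so there is no room here for a sizeable population like them. Demanding a second marker would select essentially the same cells that you already see.

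So use the stacks you have. Count every *nanos*+ cell in the primordia as a germ cell, and plot the totals against body length without adjustment.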